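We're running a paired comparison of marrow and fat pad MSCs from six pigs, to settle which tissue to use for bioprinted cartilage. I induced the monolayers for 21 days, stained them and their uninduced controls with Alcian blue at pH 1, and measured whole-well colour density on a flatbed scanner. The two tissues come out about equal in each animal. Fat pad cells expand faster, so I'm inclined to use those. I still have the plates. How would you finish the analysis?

I would hold off on calling the tissues equivalent. Whole-well density adds blue cells to blue matrix, and a source that only stains internally can scan just as dark while making little cartilage in 3D. Pairing by animal does not remove this, and quick expansion is no evidence of cartilage formation.

Mask the labels and move the plates to a microscope. At 10× and 20×, capture each field in both phase contrast and brightfield, and ask whether the colour continues past the cell borders. Record it as extracellular, intracellular, mixed or unstained. A dark nodule remains unresolved unless there is matrix along its edge.

Count only fields containing extracellular blue. For each culture, subtract their fraction in control wells from their fraction in induced wells, then compare tissues within each pig. Drop cultures with no repeatable gain, whatever their scan density, and call differences within replicate variation a draw.

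This count has not been validated as a predictor, so print the preferred cultures and a rejected one. At 28 days, assess safranin O and collagen II protein, along with collagen I and mineral deposits.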